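To count dead muscle fibres, histologists stain for blood antibody that has seeped inside. In injured mice with reduced autophagy, however, many fibres admit antibody for unknown reasons and apparently survive, so death is overestimated.

To collect one class of dendritic cell, immunologists sort by surface proteins. In marrow cultured with FLT3L, precursors display those proteins too, and their avid antigen capture gets credited to dendritic cells. Both labels take in an extra population.

**Exercise**

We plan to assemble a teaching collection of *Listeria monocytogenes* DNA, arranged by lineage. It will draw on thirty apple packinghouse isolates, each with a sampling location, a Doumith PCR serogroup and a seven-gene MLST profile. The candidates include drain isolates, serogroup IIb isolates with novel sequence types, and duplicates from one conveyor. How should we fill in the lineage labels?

**Solution**

Sorting by serogroup would let a marker stand for ancestry, and any unexamined group sharing it would be absorbed into the familiar one. Here the IIb pattern corresponds to the stain or surface proteins, and lineage III to the surviving fibres or precursors. The lineage I box could acquire samples that don't belong.

Lineage III can carry ORF2819, the IIb marker, and can be common in packinghouses. Compare the MLST profiles with known ones first. Sharing six alleles with a member of an established clonal complex normally settles lineage. For types differing from all known ones at two or more loci, build a neighbor-joining tree with references from all four lineages, and label each tube by the lineage it clearly clusters with.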